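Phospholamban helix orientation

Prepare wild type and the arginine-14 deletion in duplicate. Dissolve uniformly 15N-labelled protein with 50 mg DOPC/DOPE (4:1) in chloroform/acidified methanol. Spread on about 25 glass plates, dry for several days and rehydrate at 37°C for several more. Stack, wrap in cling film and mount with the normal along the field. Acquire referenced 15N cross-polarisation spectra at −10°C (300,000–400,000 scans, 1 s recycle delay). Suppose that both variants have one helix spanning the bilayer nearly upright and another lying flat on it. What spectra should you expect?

I begin with the amide 15N shift tensor, whose most deshielded axis lies close to the N–H bond and therefore roughly along the helix. With the bilayer normal along the field, an upright helix resonates near 200 ppm and a flat one near 70–80 ppm, relative to liquid ammonia.

I wonder whether the sample will stay aligned through roughly four days at −10°C. Both lipids have chain-melting transitions somewhat below that temperature, and the DOPC majority favours bilayers. Some freezing or water loss could stiffen and broaden things, but the wrapped, glass-supported stack should keep its orientation. Cooling should also help the more mobile surface helix to cross-polarise.

Uniform labelling also includes side chains, and arginine nitrogens at roughly 70–85 ppm overlap the flat-helix region. There are only a few arginines, and their mobility tends to weaken their signals, so they complicate integration without changing the overall pattern. I would avoid reading a small intensity loss there in the mutant as reorientation.

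I expect similar spectra from both variants, each with two broad envelopes of overlapping resonances. The stronger should lie at roughly 170–220 ppm, from the membrane-spanning helix, and the weaker at roughly 60–100 ppm, from the surface helix. There may be some intensity near 110–125 ppm from side-chain amides and disordered residues, and a small amine signal near 30–40 ppm. The areas will not count residues accurately, because cross-polarisation depends on motion, but the positions should show the two orientations.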